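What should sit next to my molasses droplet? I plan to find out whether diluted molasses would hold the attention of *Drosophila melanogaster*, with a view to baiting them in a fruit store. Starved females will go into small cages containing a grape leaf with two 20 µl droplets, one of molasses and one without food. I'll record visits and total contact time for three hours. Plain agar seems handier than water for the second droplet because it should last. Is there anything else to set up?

The usual approach is to pick one blank and assume that any other would do as well, but flies can treat agar and water very differently. In laboratory leaf assays, starved *Drosophila suzukii* females visit plain agar at least five times as often as water and spend over ten times as long on it. Even food doesn't always stand out against agar. The reason is unsettled, as is whether your species does the same, so check as follows.

1. Make 20 µl agar droplets and confirm, without flies, that they hold their shape for three hours. Begin at about 12%, since the *D. suzukii* behavior is known at that strength and uncertain for weaker gels.
2. Arrange to top up the water, because a droplet this size can vanish in 60–90 minutes.
3. Run about eight cages each of molasses against agar, molasses against topped-up water, and agar against topped-up water, all at equal volumes. This step matters most, as it shows whether your answer depends on the blank.
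4. Include a preference already known for your flies. Detecting it shows only that your setup can pick up a strong preference.
5. Compare visits and contact time within each pairing. Don't subtract the agar response in the blank-only cages from the others, because attention to agar can change with its neighbor.

Is this sure to give you the true value of molasses? No. It can expose a disagreement between blanks, but agar hasn't been shown to give a truer answer than water. Nor would an unclear difference prove that molasses and agar are equivalent.

If the blanks draw similar responses, keep water and replenish it. If agar wins and changes your conclusion about molasses, report both comparisons and try an inert bead to see whether any object gets the same attention.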